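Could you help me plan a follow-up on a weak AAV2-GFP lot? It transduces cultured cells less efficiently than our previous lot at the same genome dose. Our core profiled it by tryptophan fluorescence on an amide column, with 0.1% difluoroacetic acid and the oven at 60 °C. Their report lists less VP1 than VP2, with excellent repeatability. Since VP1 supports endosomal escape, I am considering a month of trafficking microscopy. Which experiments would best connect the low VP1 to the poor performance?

First find out whether VP1 is low, by asking the core to repeat the separation near 25 °C. A hot amide-HILIC column retains these proteins less strongly, and part of VP1 gets counted under VP2. That alone can cut their ratio by about half and flip their ranking, just as repeatably as a sound measurement.

1. Run both lots cool with a shallow gradient, leaving extra time for elution. Look for a valley close to baseline between VP1 and VP2, which follow VP3 in that order.
2. Inject the weak lot at 45 and 60 °C as well. VP2 gaining what VP1 loses points to overlap. Check recovery and carryover too, because the cool setting has not been widely tested.
3. Divide each resolved area by that protein's tryptophan count, then scale the three values to total 60.
4. Compare with deconvoluted intact mass spectrometry, summing each protein's proteoforms. Neither detector gives absolute composition, so compare lots under identical conditions.

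Book the microscopy if the weak lot still has less VP1 than the good one. Otherwise, revisit genome titer and aggregation first.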